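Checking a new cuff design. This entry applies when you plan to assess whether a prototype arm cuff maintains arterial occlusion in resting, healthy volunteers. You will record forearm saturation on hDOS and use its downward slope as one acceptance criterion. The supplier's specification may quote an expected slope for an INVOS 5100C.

Applying that specification directly could fail a working cuff, since hDOS saturation falls roughly half as fast, or slower. The cause is unsettled.

1. Obtain reference slopes for your instrument, probe geometry and muscle, because limits do not transfer between these oximeters.
2. Pilot borrowed limits on a few volunteers with a trusted cuff, for 3 minutes at 50 mmHg above systolic. Confirm that the finger pulse stops, so that you know the artery is closed.
3. Where the quoted slope differs by more than the volunteer scatter, judge the prototype against your own values.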